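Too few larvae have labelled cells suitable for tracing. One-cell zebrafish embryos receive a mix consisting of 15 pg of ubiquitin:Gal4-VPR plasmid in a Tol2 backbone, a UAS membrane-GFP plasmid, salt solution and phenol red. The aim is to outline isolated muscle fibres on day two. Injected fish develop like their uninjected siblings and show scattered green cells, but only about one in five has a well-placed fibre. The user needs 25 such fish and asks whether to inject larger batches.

Larger batches are the right remedy. Gal4-VPR becomes a serious threat to survival when it is expressed broadly and persistently, as happens when Tol2 transposase integrates a ubiquitin-driven construct. Under those conditions, 15 pg can kill virtually a whole batch by day five, and the driver or its expression has to change.

This mix contains no transposase. The Tol2 ends cannot mobilize the construct on their own, so expression remains patchy and largely transient. Normal development is consistent with that, and the low yield reflects which cells happen to inherit the plasmids. Scattered labelling is also what tracing requires.

Keep the constructs and dose, and proceed as follows.

1. Divide the fish needed by the usable fraction of injected embryos. Here, 25 divided by 0.2 gives 125.

2. Inject about 150 to 160 embryos, spread over several clutches, to allow for variation.

3. Keep uninjected siblings as the usual check on egg quality.

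4. Screen on day two and mount normally formed fish with bright, well-separated fibres.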